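Anyone pooling DNA for sequencing would expect equal dye readings to mean equal amounts. With phage T4, they may not. Its bases bear sugars that probably hamper the dye, so the concentration is underestimated and the stock is added in excess.

Neuropathologists meet something similar when a highly sensitive metal stain shows nothing in brain tissue where mass spectrometry finds metal. Probably the metal is outside the few inorganic forms that the stain develops. In each case, signal seems to depend on chemical form as well as quantity.

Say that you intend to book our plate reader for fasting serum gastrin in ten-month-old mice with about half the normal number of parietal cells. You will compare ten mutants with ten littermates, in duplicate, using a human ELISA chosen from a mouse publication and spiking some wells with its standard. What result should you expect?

Your standards and samples contain different versions of the analyte, and a good response to one promises little about the other. The human standard resembles ordinary DNA or stainable metal, while the mouse hormone may be the form that reads low. Reduced acid secretion should raise gastrin, yet your plate could show an excellent curve and indistinguishable groups.

We cannot predict that for your particular kit. The evidence is limited to one product, whose failure might also reflect sensitivity or serum background.

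Still, prior use in mice does not guarantee that a human ELISA will detect even established hypergastrinaemia. Please keep the spikes, and add sera from four known high-gastrin mice and four matched normals. Dilute the high sera into the normal range too, since your effect may be modest. If the controls fail to separate roughly as expected, draw no conclusion about your mutants and submit reserved aliquots for a mouse-validated radioimmunoassay.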